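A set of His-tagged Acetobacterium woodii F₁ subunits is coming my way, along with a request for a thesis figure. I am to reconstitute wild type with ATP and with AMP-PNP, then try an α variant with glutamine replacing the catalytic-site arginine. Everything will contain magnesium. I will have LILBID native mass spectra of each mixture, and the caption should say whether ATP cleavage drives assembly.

I can see how those three panels would fool me. With ATP, wild type gives α₃β₃γε. With AMP-PNP it gives nothing past α₂β₂γε, and the variant reaches that same endpoint with ATP. That looks like a requirement for cleavage, except that ADP and ATPγS give full rings too. Those are the panels I most need to add. Since labs don't all get the same results, I must see the pattern with our own protein.

I'll mix α, β and γε at 3:3:1 and leave them for one hour at 4 °C with 2 mM each of nucleotide and MgCl₂. Each session gets wild type with ATP and a no-nucleotide control, with settings held constant.

It will be tempting to dilute the nucleotide and magnesium for prettier peaks, but that destabilizes complexes, so they stay in every measurement buffer. Desorption must be gentle, as even medium settings knock off ε.

Beforehand, I'll tabulate γε with one, two and three pairs, including our tags, the charge states and versions lacking ε. The key distinction is roughly 270 versus 378 kDa. I'll assign the largest species in every sample, since dimers can't vouch for rings.

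What about absences? The variant shows fewer dimers in spectra, but weakened dimers can survive gel filtration, so I'll look there. It's worth trying for missing rings too, provided our column keeps the ATP rings intact and separates them from two-pair complexes. AMP-PNP might obstruct the third pair, or its rings might break during measurement. I can't write either as fact. Nor can I claim normal activity without comparing against cell-assembled enzyme.

If the ATP control fails, I'll troubleshoot first. If it and ADP both show three pairs, my caption will say that assembly doesn't require cleavage.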